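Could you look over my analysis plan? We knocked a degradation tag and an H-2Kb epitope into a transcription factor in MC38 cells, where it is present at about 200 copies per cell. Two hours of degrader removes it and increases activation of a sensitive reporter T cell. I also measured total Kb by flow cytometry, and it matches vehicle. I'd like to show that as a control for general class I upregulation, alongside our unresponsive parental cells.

Your plan is sound. Total Kb becomes a misleading negative control when an abundant protein with a strong epitope is destroyed quickly, because the released peptides can bring additional Kb to the surface. Your protein has about 200 copies per cell. Even perfect conversion into complexes would barely register among tens of thousands of surface Kb molecules, although sensitive T cells can detect very few complexes.

Compare degrader with vehicle as intended, include the parental results, and present the unchanged total Kb as evidence against general upregulation.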